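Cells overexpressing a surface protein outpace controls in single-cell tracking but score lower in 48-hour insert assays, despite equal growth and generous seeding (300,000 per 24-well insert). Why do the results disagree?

The generous seeding is my main suspect. On a 0.33 cm² membrane, 300,000 cells is several monolayers' worth. Tracking measures isolated cells, whereas your insert measures escape from a crowd. If the protein promotes cell-cell adhesion, the overexpressers could be faster alone yet hold each other on top.

Run both lines at 25,000, 75,000 and 300,000, reading at about 8 and 20 hours. Check that the suspensions are single cells, and leave one insert per line unswabbed to look for sheets or clumps. If the ranking reverses at low density, crowding is the explanation, and you should use that density routinely.

The long incubation is the next candidate. By 48 hours the gradient has largely faded, controls can catch up, and early arrivals may have detached. An early lead that disappears, or extra cells on the well floor, would point to this, and the fix is the shorter assay.

If they trail at every density and time, the difference is probably real, since speed on a flat surface requires neither gradient sensing nor squeezing through pores. Coat the membrane with your tracking substrate, then compare a gradient against equal attractant on both sides. A deficit only with the gradient suggests poor chemotaxis, while a deficit in both suggests trouble crossing the pores.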